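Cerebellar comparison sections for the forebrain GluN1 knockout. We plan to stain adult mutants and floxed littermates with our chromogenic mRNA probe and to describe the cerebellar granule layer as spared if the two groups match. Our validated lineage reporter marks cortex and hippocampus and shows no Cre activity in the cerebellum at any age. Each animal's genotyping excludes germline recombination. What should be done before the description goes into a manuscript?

Staining is enough for this job. Near-normal signal can mislead where Cre has been active: in adult CA1 of one line, it accompanies undetectable spontaneous NMDA currents in roughly half the pyramidal cells. Our cerebellum has never had active Cre, and no deleted allele was inherited, so there is no deletion to hide.

1. File the reporter images and genotypes with the animal records, because the interpretation rests on them.
2. Collect mutants and floxed littermates at the same age and section matching lobules, so that maturity and anatomy are comparable.
3. Stain both genotypes together with the same development time, since color intensity depends on processing.
4. Include a negative-control probe to establish background.
5. Image coded slides at fixed settings and compare the granule layer animal by animal, since sections from one mouse are not independent replicates.
6. If staining matches the controls, describe the layer as spared, citing the stain, reporter and genotyping together. Go ahead with the manuscript without booking the patch rig.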